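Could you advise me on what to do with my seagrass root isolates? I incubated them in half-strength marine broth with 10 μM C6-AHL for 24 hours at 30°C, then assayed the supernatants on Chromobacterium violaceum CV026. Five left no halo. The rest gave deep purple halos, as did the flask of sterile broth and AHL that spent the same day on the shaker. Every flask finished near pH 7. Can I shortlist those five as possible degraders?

A quick dismissal of these wells as a seawater artifact would cost you five reasonable candidates. That artifact arises when the medium alone abolishes the halo, as seawater R2A or casamino acids media can, and it calls for incubating pelleted cells in phosphate-buffered saline. Your sterile flask kept its strong response for the full day, so your broth is suitable. Shortlist the five and keep your present incubation. Retest them alongside heat-killed cells, then confirm AHL loss by mass spectrometry against incubated sterile broth containing AHL.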